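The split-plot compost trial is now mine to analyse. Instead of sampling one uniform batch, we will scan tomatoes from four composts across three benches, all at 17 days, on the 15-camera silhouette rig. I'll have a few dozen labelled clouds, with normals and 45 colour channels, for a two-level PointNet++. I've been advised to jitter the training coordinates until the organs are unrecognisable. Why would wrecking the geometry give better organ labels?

The effect is clearer than its cause. With this network and so few young tomatoes, noise at 4-11% of height largely stops overfitting and gains about 0.15 in stem and leaf stalk F1 over unaugmented training. The lifelike noise I'd instinctively pick, 1% at most, hardly moves the score.

Why it works is unsettled. Unreliable positions may push the network towards other inputs, such as colour. Or the noise may just regularise a network overtrained on fixed points, in which case resampling or early stopping could leave it little to add. I don't have to resolve that, because choosing on validation plants works under either account.

So I'll spread the composts across separate training, validation and test groups, centre the clouds, and make each height run from 0 to 1. Every training point gets independent Gaussian coordinate noise. My list is σ = 0, 0.005, each hundredth from 0.01 to 0.09, and 0.11, with five runs each. I'll launch 0.08 first and segment the trial using whichever level averages the best validation stem F1.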